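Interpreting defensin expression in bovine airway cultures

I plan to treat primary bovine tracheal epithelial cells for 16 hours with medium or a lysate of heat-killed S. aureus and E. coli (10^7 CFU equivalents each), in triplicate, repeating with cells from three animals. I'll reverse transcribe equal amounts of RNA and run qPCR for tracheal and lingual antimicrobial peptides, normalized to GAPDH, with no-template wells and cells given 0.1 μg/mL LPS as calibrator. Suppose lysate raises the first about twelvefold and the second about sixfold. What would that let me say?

Both fold changes rest on GAPDH, and inflammatory stimulation can alter glycolytic gene expression. However, twelvefold and sixfold correspond to about 3.6 and 2.6 cycles, so creating even the smaller result would require GAPDH to fall by over 80%. In healthy epithelial cultures at 16 hours, I would roughly expect less than a twofold shift, more likely upwards, which would understate induction. Even a twofold fall would leave sixfold and threefold increases. Since you use equal RNA inputs, your raw GAPDH Cq values will reveal any large shift.

Exhaustion of the cultures also seems unlikely. Killed bacteria cannot multiply and consume the medium, and 16 hours is ample for transcripts to accumulate. At very roughly 10 to 50 femtograms of LPS per cell, your E. coli supplies 0.1 to 0.5 μg. In about a millilitre, that is comparable to your calibrator and is an ordinary stimulating dose. The response could be near its plateau, which would limit potency comparisons with LPS but would not undermine induction over medium. The calibrator itself cancels when you divide lysate values by medium values.

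If the pattern holds across the three animals, you could say that the mixed lysate raises tracheal antimicrobial peptide mRNA about twelvefold and lingual antimicrobial peptide mRNA about sixfold over medium at 16 hours. That is a sound reading of induction of both defensin transcripts. Each figure is relative to its own baseline, so the larger one need not mark the more abundant transcript. The claim applies to the mixture, since the E. coli could account for much of the response, and peptide secretion or bacterial killing would need separate measurements.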